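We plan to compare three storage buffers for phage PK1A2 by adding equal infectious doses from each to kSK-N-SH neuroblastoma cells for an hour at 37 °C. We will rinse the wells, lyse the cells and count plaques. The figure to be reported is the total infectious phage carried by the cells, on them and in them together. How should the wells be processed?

Wash with plain PBS, lyse the cells and titer the whole lysate, as planned.

PK1A2 needs more elaborate handling when the question is how much has entered these cells. It binds surface polysialic acid and remains attached even after a cold acid wash, so surface phage can be counted as internalized. Those assays call for the full competition protocol with soluble polysialic acid, followed by subtraction of an unlysed titer. Here the reported figure covers phage both on and in the cells, so surface phage belongs in the count.

1. Seed replicate wells at the same density for each buffer, because a well with more cells can hold more phage. Include spare wells for a cell count.
2. Titer the three stocks and add equal doses in equal volumes. This keeps a loss of infectivity during storage from looking like weaker association with cells.
3. Give the same doses to wells without cells. These show how much phage the plastic retains.
4. After the hour, wash every well gently with cold PBS, using the same volume and number of washes. This removes free phage while keeping the bound phage that you want to measure.
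5. Titer the last wash. It should hold little phage compared with the lysate, showing that leftover inoculum contributes little.
6. Lyse in a buffer that preserves infectivity, since a particle must remain infectious to form a plaque.
7. Plate serial dilutions on the host bacteria, and calculate plaque-forming units (PFU) per well as plaques × dilution factor × lysate volume ÷ plated volume. Divide by cell number so that the buffers can be compared.

Stripping the cells or subtracting an unlysed titer would discard part of the quantity you want. Keep the plain washes and report the result as total cell-associated PFU per cell.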